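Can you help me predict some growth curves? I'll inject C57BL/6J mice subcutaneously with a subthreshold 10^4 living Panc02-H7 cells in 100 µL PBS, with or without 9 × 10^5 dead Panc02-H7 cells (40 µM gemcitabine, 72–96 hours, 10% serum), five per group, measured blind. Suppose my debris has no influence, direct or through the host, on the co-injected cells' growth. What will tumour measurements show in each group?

Mixing a few living tumour cells with many dead ones is a design developed with lethally irradiated cells. It relies on the added cells being unable to reproduce, so the question is whether gemcitabine gives you that property too. Gemcitabine acts mainly on cells making DNA, and any that escaped could grow without influencing the co-injected cells at all. With a 90-fold excess of debris, that could look like stimulation.

The numbers make this unlikely, though. Since 10^4 healthy cells are below threshold, survivors would probably need to contribute a comparable number or more. That means roughly 1% of the debris remaining fully capable of sustained division. Gemcitabine typically inhibits dividing cells at tens to hundreds of nanomolar, and you are using 40 µM for several cell cycles in serum that keeps them entering S phase. Some cells may still exclude trypan blue, but an intact membrane does not mean they can form a tumour. I would expect clonogenic survival well below that level, particularly if you treat subconfluent cultures and collect the detached cells. Replating washed debris without drug, or adding a debris-only group, would confirm it.

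The method also assumes that the dead material isn't itself measured as tumour. Your debris amounts to roughly a few microlitres at most, and the PBS is absorbed quickly. Any early swelling should be small and should recede.

Under your supposition, then, I expect two overlapping, essentially flat curves, with no progressively growing tumours in most or all mice of either group. Because a subthreshold dose is a matter of probability, an occasional late tumour could appear in either group, with similar latency and growth rate. Consistent, progressive growth confined to the debris group would not be expected from these injections if the debris were inert.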